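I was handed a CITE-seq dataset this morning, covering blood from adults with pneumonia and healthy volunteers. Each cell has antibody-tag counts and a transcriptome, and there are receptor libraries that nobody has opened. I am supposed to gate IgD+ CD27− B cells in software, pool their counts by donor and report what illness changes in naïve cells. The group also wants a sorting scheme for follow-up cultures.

Before pooling, I need to know what that gate holds. On this kind of data, roughly three cells in ten could be memory, and the share can shift with disease. I could mistake a changing mixture for gene regulation. Fluorescence-sorted naïve cells look much cleaner, on thin evidence, and nobody knows why. Findings vary between labs, so I must measure it here.

1. I'll reproduce the conventional gates with CD19, IgD, IgM, CD27 and CD38. Replotting those markers would be circular, so I'll annotate cells using all modalities.
2. The receptors are my key check. Naïve cells should be IgM/IgD and essentially unmutated. I'll count mutations per sequence, since isotype misses unswitched memory and a couple of substitutions prove little. Then I'll compare donors' contamination across groups.
3. Only if contamination shows up will I refine. I'll label gated cells as true or false positives (TP, FP) and rank extra markers with single-marker support vector machines, preferring lineage to activation markers.
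4. I'll draw polygons around the dense population on CD20 versus CD24, then CD21 versus CD24, because single thresholds cannot select intermediate expression. My starting points are CD20-low/mid, CD24-low/mid, CD21-mid for naïve cells; CD24+, CD20-low/mid, CD21-high for switched memory; and CD24+ for unswitched memory.
5. I'll count the mixed IgD− CD27− cells separately and report my marker definitions.
6. On held-out donors, I'll calculate purity as TP/(TP+FP) and recovery as TP/(all target cells). I expect most memory contaminants to remain.
7. For the cultures, I'll check receptors from an ordinary sort before adopting extra gates, then pilot any change in both groups. These gates have only been evaluated computationally, and they discard many cells, including CD21-low populations.
8. Finally, I'll compare contamination again, since its link with disease can survive refinement. If it differs, I'll rerun the expression analysis on individually verified naïve cells before calling anything intrinsic.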